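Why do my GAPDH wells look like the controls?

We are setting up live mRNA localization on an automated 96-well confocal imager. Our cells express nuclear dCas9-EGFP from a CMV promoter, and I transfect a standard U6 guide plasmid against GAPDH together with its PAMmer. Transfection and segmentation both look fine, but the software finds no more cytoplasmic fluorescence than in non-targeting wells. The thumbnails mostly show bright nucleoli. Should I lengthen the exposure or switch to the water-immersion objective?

Best answer: Change the guide plasmid first. One U6 cassette often cannot supply enough guide for CMV-driven dCas9, however abundant the transcript. Your bright nucleoli probably hold unloaded protein, and collecting more light will only brighten that background.

Put three to six complete cassettes on one plasmid, each with its own U6 promoter, GAPDH spacer, scaffold and terminator. If possible, move dCas9 under Tet-On control and adjust doxycycline until guide-free cells have visible nuclei and dark cytoplasm. Keep the PAMmer, and check that the cytoplasmic-to-nuclear ratio exceeds that of copy-matched non-targeting wells.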